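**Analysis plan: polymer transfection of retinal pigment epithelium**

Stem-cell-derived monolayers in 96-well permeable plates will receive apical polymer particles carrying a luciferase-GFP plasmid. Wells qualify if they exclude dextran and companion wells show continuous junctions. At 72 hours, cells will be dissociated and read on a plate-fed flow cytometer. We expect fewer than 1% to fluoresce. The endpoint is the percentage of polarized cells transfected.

Dissociation erases position, and even qualifying wells may carry unpolarized surface cells that dominate so small a signal. We will therefore fix matched wells intact, stain nuclei and ZO-1, and place every positive using orthogonal confocal sections. The endpoint will include only cells joined to the junctional network, in both numerator and denominator. Cells above it will be tabulated separately.

Because these might have been extruded after transfection, we will interpret them only after examining untreated wells, 24-hour samples and apical rinses. Cytometry will be accepted only if they contribute little.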